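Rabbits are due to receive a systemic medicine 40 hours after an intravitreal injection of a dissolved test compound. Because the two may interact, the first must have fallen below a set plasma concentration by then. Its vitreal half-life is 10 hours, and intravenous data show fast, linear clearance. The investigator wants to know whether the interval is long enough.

When clearance CL is fast, plasma concentration approximately equals the rate of arrival divided by CL. For total dose D and vitreal rate k1, immediate arrival gives:

c_direct ≈ D·k1·exp(−k1·t)/CL

Yet vitreal decay records only departure. If the compound next occupies a transit pool B, then dB/dt = D·k1·exp(−k1·t) − k2·B, and blood receives k2·B. Solving for k2 = k1 gives:

c_transit ≈ D·k1²·t·exp(−k1·t)/CL

The ratio of delayed to direct predictions is thus k1·t. At 40 hours it is nearly three, and the peak has shifted to about 14 hours. The direct calculation could therefore approve too short an interval, even though total exposure is unchanged.

Such delays rest on little evidence, and other labs see early peaks, so verify this for your compound. Simulate immediate arrival alongside k2 values within threefold of k1. Measure plasma frequently from the first hour to 30 hours, continuing to 60. Holding vitreal and intravenous rates constant, fit k2. Choose the interval from whichever curve reproduces the rise, peak and tail, at a time when it has fallen below the limit.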